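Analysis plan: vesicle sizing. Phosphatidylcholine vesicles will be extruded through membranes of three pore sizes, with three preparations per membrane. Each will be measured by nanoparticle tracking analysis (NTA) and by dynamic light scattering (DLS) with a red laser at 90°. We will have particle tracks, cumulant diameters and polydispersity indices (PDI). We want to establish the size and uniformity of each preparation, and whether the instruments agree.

The natural first step would be to convert NTA to intensity weighting with a thin-shell scattering factor. We will keep the number weighting, because conversion typically leaves the relative variance about 40% below PDI and does little to reconcile the means. A broad preparation could then appear uniform.

1. We will estimate the NTA distribution by iterative maximum likelihood from a uniform start, stopping when chi-squared between observed and predicted mean squared displacement histograms changes by less than 1%.
2. From counts Nᵢ at diameters dᵢ, we will calculate pᵢ = Nᵢ/ΣNᵢ, the mean m = Σpᵢdᵢ and the relative variance RV = Σpᵢ(dᵢ − m)²/m².
3. We will compare m with the cumulant diameter and RV with PDI across replicates, label the weightings, and judge uniformity from both widths.

RV should usually fall within 0.05 of PDI. The NTA mean may be up to 20% lower, or 25–40% lower as PDI nears 0.3. Larger gaps will prompt bead checks and a search for aggregates. Agreement is empirical and will not establish the true width.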